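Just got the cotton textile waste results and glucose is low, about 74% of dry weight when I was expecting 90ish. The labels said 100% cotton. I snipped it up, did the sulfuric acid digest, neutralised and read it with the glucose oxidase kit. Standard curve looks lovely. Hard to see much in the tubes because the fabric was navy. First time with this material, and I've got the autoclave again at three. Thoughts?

My best bet is incomplete digestion, because snipped fabric wets slowly and navy dye hides surviving threads. Before three, filter or spin down an existing digest, wash the solids and look at them against white. Fibres suggest undigested cotton or synthetics, while fine dark powder is probably dye.

For the rerun, mill the fabric or fray it very finely, avoiding seams, and dry it. Use 3 mL of 72% acid per 300 mg for an hour at 30 °C, crushing with a glass rod every 5–10 minutes. Allow up to two hours if threads remain, then add 84 mL of water and autoclave for an hour at 121 °C. Start by one if you can. Include filter paper and a glucose recovery standard, since uncorrected acid losses can cost several points.

Dye interference is the next suspect, and a standard curve in clean solution won't reveal it. Test today's neutralised hydrolysate at two dilutions, with a known glucose spike and a sample blank without enzyme. Poor spike recovery or higher corrected results on dilution indicate interference, so dilute further or use HPLC.

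If springy fibres survive the better digest, suspect polyester or elastane despite the label. Wash, dry and weigh them. If they account for the gap and filter paper recovers well, your 74% is probably real.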